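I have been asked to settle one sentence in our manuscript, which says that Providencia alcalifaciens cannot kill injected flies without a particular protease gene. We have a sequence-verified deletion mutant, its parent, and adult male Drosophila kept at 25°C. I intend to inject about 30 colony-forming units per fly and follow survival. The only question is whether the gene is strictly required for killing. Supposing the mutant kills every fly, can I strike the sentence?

I should first work out what one dose can support. With this bacterium in male flies, at least one mutant kills like its parent at about 30 CFU but kills later, and leaves more survivors, at about 10. If I wanted to say that the protease contributes nothing, overlapping curves at 30 would fall short. I would need another comparison just below the fully lethal dose, with equal viable counts.

Our sentence, though, says that killing cannot happen without the gene. If bacteria lacking it kill the flies, that is false. Nothing I might see at 10 CFU could undo those deaths, so the ordinary experiment answers the question. My effort belongs in making sure that the mutant is what kills them.

1. I will grow the mutant from a single colony and confirm the deletion by PCR on the culture I inject, checking that the intact gene is absent.
2. I will prepare mutant and parent at about 30 CFU per fly and plate both suspensions to check dose and purity.
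3. I will inject over 50 males per strain on the same day. A matching group will get sterile buffer, so that I can distinguish infection from needle injury.
4. I will keep them at 25°C and count survivors every 2–6 hours, for up to four days.
5. I will check that the parent kills as expected and the buffer group stays healthy, then compare mutant with buffer by log-rank test.
6. I will repeat this with a fresh culture.

I am going ahead with the single dose. If the mutant kills its flies and the controls behave, I will replace our sentence with "The gene is not strictly required for killing after injection."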